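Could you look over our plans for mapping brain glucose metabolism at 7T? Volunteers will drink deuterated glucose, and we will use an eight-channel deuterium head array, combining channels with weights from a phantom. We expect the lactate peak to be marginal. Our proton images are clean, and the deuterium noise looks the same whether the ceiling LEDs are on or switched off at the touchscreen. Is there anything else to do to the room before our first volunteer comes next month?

Record noise with the magnet room lighting isolated at its circuit breaker, and judge everything else against that. Your touchscreen may leave the LED drivers energised, in which case both of your recordings could contain the same interference. Clean proton images cannot clear the room at 46 MHz.

1. Have facilities find and label the breaker, which may be in the technical room. Confirm that you may operate it and that oxygen monitoring, ventilation, the intercom and emergency lighting stay available.

2. Put a phantom in the array, shut the RF door and acquire without transmitting, at one gain and bandwidth.

3. Cycle several times through LEDs on, touchscreen off and breaker off, so that drift cannot pass for an effect. Examine the noise spectrum and standard deviation of all eight channels, and their covariance.

4. For each state, calculate R as its standard deviation divided by the breaker-off value. You keep 1/R of your SNR and need R² times the averaging to recover it. If R were 1.1, for example, you would need about a fifth more scan time.

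5. Unless touchscreen off proves just as quiet, use the breaker at every visit. Settle the volunteer, warn them that it will be dark, close the door and cut the circuit, even if the LEDs are already out.

6. Make sure you can still monitor them, then compare a short noise scan with a similarly loaded breaker-off reference. If it is high, check other powered devices and the door seal.

7. Keep the circuit off until acquisition ends, and restore it before bringing them out.

8. Run noise prescans and calibration phantoms in that same state, since your phantom weights assume similar noise covariance in volunteers.

This practice rests on experience at one installation, so I cannot promise a particular gain. If isolation makes no repeatable difference, use the touchscreen, and test again whenever the lighting is altered.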